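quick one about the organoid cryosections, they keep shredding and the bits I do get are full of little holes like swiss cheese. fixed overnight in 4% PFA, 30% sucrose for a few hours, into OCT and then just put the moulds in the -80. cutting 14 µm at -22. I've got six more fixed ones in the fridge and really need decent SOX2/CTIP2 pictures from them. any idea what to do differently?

That sounds like ice crystal damage from too little time in sucrose followed by slow freezing. Your fixation is fine, so the other six should be usable. If they're still in PFA, move them to PBS now.

Leave them in 30% sucrose at 4 °C until they sink and at least overnight, usually 24 to 48 hours. Blot off the excess, give them 30 to 60 minutes in OCT, then embed in fresh OCT. Freeze the mould in dry ice-cooled isopentane or a dry ice/ethanol slurry, keeping liquid off the OCT, and store sealed at -80.

A cold block or dull blade adds to shredding, so let the block equilibrate in the cryostat for 30 minutes and use a new blade at about -18 to -20. Keep 14 µm, or try 20 if it still tears. Collect on charged slides and dry for an hour.

Take one organoid through first. Holes only in the centre suggest a necrotic core, so image the outer regions. If it still crumbles throughout, embed the next in 7.5% gelatin/10% sucrose for more support.

For SOX2 and CTIP2, use citrate retrieval (pH 6, about 95 °C, 10 to 20 minutes) and 0.3% Triton, especially after prolonged fixation. Your old blocks won't recover, but their scraps are handy for testing antibody dilutions.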